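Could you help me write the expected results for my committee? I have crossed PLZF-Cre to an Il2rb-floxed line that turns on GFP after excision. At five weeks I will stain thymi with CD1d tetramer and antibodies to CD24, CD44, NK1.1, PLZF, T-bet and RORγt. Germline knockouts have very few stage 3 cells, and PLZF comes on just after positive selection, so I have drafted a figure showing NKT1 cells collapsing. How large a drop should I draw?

Your argument dates the loss of CD122 from the onset of PLZF, but the gene must first be excised and the existing receptor cleared. In this cross, expect deletion to be rare at stage 0, to build through stages 1 to 3, and to stay incomplete. Even deleted cells keep some surface receptor.

I would draw roughly control-level numbers, stages and subsets, with lower CD122 and Bcl-2 in GFP-positive cells. Lower Bcl-2 need not cost you cells, possibly because Bcl-xL sustains them.

Add CD122 to your panel and record the GFP-positive fraction at every stage. A rise with maturation suggests continuing, tolerated deletion, whereas a fall suggests that escapees are favoured. Express leftover CD122 as (GFP-positive intensity − background) / (control intensity at that stage − background). Run germline knockouts aged four to six weeks alongside to show what complete absence does.

Tell your committee that normal counts would demonstrate tolerance of the reduction you achieved. They would leave open whether the remaining receptor suffices or the requirement has already passed.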